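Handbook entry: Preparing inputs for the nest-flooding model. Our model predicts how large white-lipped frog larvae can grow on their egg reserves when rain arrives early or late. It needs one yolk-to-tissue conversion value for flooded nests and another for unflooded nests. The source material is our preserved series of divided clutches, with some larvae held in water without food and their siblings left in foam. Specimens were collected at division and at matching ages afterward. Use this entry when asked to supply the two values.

Unfed larvae in clean-looking water can fill their guts and defecate within two days, while siblings in foam remain full of yolk. The model would credit any resulting growth to egg reserves.

1. Photograph every belly in both groups under magnification, opening opaque ones. Score yolk, foreign matter and feces separately against the nest siblings. This matters most, because size cannot distinguish feeding from faster or more efficient yolk use.
2. Keep only ages before foreign matter appears, because emptying a gut leaves behind any tissue built from food.
3. Divide dry tissue gain by dry yolk loss for each clutch and treatment. Exclude gut contents, which can contaminate either mass.
4. Check whether flooded larvae were already larger at those ages. A later advantage could reflect yolk use or feeding, so do not model it as better conversion.
5. If no interval qualifies, collect again with earlier samples, rinsed larvae, filtered water and frequent container changes. Reinspect, because cleaning may fail.

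These precautions rest on limited qualitative evidence, and feeding's contribution to growth remains unmeasured.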